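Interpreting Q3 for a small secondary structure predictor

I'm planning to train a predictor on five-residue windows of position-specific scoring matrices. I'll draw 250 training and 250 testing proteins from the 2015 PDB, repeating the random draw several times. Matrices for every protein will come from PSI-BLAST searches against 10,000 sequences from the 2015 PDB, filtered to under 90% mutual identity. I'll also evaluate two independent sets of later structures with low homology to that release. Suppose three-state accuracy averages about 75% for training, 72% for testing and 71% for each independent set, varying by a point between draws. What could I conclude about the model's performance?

Each ingredient can be examined for what it supplies besides its intended input. The reference database is shared by training and evaluation, which might look like a leak. However, PSI-BLAST takes only sequences from it, and no secondary structure labels enter the matrices, even though the sequences came from the PDB. A query that finds itself recovers a sequence it already had. Proteins from 2015 may find closer relatives and obtain somewhat better profiles, but any substantial advantage should appear as a drop on the later, low-homology sets. That drop is only one point.

The random draw also does more than divide the proteins, because the PDB is redundant and relatives can land on both sides. The 90% filter on the reference database does not prevent this. Yet only 250 proteins are drawn for each side, and a small model seeing five residues has limited scope to memorize families. Again, inflation large enough to matter would put testing accuracy well above independent accuracy, whereas the difference is comparable to the variation between draws.

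The short window and small database have a side effect of their own, since they limit the available information. Five residues miss longer-range patterns, especially strand pairing, and 10,000 sequences give shallow profiles. These choices lower the attainable accuracy without making its measurement misleading.

The supported conclusion is that the predictor generalizes at about 71 to 72% Q3, with 71% the best estimate for new, low-homology proteins processed through this pipeline. The three to four point advantage on training data indicates mild overfitting, and agreement across the testing and both independent sets gives no sign of appreciable inflation from the shared database. This is credible performance for a small model, well above always guessing the commonest state, though below the 80% or more reached by larger predictors with deep profiles.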